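A needle prick is enough to activate neurons in a mouse's amygdala. When researchers tag pain-responsive cells soon after an injection, even saline controls therefore collect labels, and the contrast shrinks. Delaying the tagging drug by about five hours lets the response to handling fade.

Geochemists meet a similar difficulty when they subtract fresh rock's extractable material from weathered rock's to estimate new minerals. The fresh sample can yield more, probably because crushing leaves reactive surfaces. In each field, preparing the control produces some of the signal being sought.

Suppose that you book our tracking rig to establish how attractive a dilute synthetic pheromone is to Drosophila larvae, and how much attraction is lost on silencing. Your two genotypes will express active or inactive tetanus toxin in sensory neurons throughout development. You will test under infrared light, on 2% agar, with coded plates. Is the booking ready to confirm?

We would first ask what making your control does to it. Filling neurons with a foreign protein is an intervention, as puncturing and crushing are. Any resulting impairment would move the control toward the silenced group, so you would report both a feeble attractant and too small a total loss. Waiting, which helps with the mice, offers no escape while expression continues.

Larvae expressing inactive toxin can score between non-expressing and silenced animals, perhaps because of indirect toxicity. This does not always happen, and there is no standard correction. Please book space in the same sessions for background-matched larvae carrying UAS-TNT with the driver's empty landing site, and for driver-only larvae. Treat plates as replicates, and compare the empty-site and two toxin groups using Tukey confidence intervals. Inactive minus active estimates the contribution of synaptic block, given comparable expression. Quote normal attraction from the empty-site larvae, since the inactive-toxin figure may understate it.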